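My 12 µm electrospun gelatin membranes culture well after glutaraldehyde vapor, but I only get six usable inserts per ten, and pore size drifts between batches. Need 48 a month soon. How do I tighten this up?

I'd start by controlling humidity and mounting the membranes on rings before crosslinking. Without seeing the rejects, my bet is that handling costs you most of the inserts, while moisture drives the pore drift. Since the cells are happy, keep the glutaraldehyde for now.

- Tears and wrinkles usually come from peeling or shrinkage. Spin onto nonstick foil, attach support rings before lifting, and crosslink on the rings so nobody handles bare membrane again.
- Variable fusion during crosslinking changes the pores, because water vapor softens gelatin. Dry the mats overnight over desiccant, then fix the chamber, temperature, time, sample height and number of mats. Use the same volume of fresh glutaraldehyde each run, in a fume hood.
- Variable spinning changes fiber diameter, and pore size follows. Hold the enclosure within about 2 °C and five humidity points of your best runs, or start at 35% RH. Use one gelatin lot and a fixed solution age, since gelatin degrades in acidic solvents.
- Uneven thickness leaves weak inserts near the sheet edges. Spin a fixed volume, ideally onto a slow drum with a traversing needle, and use only the uniform middle.

To tell these apart, save coupons before and after crosslinking from the next three batches and compare them by SEM. If the untreated fibers differ, work on spinning. If only the treated ones differ, work on the chamber. Also log each reject's sheet position and the step where it failed, as failures clustered at the edges point to thickness.

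A sacrificial backing may help with both tearing and fusion. Spin about 175 µm of polyvinylpyrrolidone (PVP, 1.3 MDa, 10% w/v in ethanol), spin the gelatin on top, and crosslink them together. The PVP collapses into a supporting film, apparently taking up moisture that would fuse the gelatin. Clamp the brittle stack into the insert dry, gelatin on the seeding side, then soak the PVP away before quenching. The gain is uncertain, so compare with unbacked mats.

If fusion remains erratic, try 50 mM EDC with 20 mM NHS in 95% ethanol overnight, and recheck cell growth. If tearing persists, add an open nylon mesh backing.

At your present yield, 48 good inserts takes 80 starts a month, falling to 60 at 80%. Make 20 a week until the yield improves, and store the surplus dry so one bad batch doesn't stop your experiments.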